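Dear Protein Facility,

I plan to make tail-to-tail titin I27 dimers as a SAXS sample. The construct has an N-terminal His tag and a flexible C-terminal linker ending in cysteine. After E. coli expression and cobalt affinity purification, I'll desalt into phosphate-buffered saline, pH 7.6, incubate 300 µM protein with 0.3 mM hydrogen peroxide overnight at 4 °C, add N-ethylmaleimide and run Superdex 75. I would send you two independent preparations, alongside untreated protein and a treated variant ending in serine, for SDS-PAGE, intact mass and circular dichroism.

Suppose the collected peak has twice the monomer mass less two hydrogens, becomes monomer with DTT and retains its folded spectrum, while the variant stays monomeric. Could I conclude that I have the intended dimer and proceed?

We can first check whether there is enough oxidant. One peroxide molecule makes one disulfide, so 300 µM tail cysteine needs 150 µM peroxide, and we have twice that. At pH 7.6, roughly a tenth of an exposed cysteine is thiolate, suggesting a reaction half-time of around an hour or two in the cold. Overnight should be sufficient, and leftover monomer would only reduce the yield.

Could the spare peroxide overoxidize the tails? The sulfenic acid intermediate generally reacts much faster with another thiol than with peroxide, and their starting concentrations are similar, so disulfide formation should win. Overoxidized tails would remain monomeric anyway. Methionine oxidation is roughly a hundred times slower or more, and oxygen addition, including any promoted by traces of cobalt, would appear in 16 dalton steps that the stated mass excludes.

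The more serious question is which cysteines have joined, because native I27 has two of its own. A wrongly linked dimer would have the same mass and would also separate with DTT. However, those cysteines are largely buried in a very stable domain that rarely opens at 4 °C, whereas the tail is continuously exposed. The serine variant tests this directly, since it keeps the internal residues yet stays monomeric. N-ethylmaleimide then limits later exchange by capping accessible thiols, and the retained spectrum argues against substantial unfolding.

Finally, we are separating roughly 24 kDa from 12 kDa, which suits Superdex 75. A two dalton loss is only about 80 parts per million, but we need not rely on that measurement alone, because DTT sensitivity independently supports a disulfide. Association through the His tags would also affect the variant, so it cannot explain the pattern.

Given those results, I would be highly confident that you have the intended folded, tail-to-tail dimer. The remaining risk of a wrong linkage or significant oxidative damage is small, and your controls address both. You can go ahead with the SAXS sample as planned.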